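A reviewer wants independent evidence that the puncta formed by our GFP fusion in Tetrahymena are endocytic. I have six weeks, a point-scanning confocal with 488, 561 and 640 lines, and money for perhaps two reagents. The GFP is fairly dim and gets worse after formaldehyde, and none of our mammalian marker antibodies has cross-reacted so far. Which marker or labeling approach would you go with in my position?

I'd use a live FM4-64 pulse-chase, which needs neither fixation nor antibodies. FM dyes are established endocytic tracers in Tetrahymena.

Starve cells for two hours in 10 mM Tris, pH 7.5, to reduce autofluorescence. Label with 5 µM dye for five minutes, wash, and image fresh mounts in low-melting agarose over 30 minutes. With time under the coverslip, cells can develop apparent multivesicular phagosomes that collect dye and could distort overlap, so use the dye channel alone to choose cells with few or none. Scan line-sequentially, collecting GFP at 500 to 550 nm and 561-excited FM4-64 above 650 nm. Include single-label controls, exclude food vacuoles, and compare overlap against a shifted image.

Surface puncta may be coated pits, which membrane staining can mask. For those, mCherry-tagged Tetrahymena clathrin light chain is the better marker, but start building it now, as six weeks is tight. For deeper puncta, spend the remaining money on LysoTracker Red to test for acidic compartments.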